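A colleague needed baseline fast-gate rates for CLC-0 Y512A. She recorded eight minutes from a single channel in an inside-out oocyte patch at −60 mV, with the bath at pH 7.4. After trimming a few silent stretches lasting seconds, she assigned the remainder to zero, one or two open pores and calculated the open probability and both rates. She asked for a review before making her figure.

The open probability and opening rate are probably underestimated. Y512A shuts its slow gate often in these conditions, and closures under 200 ms survive trimming by eye because they merge with the tail of the roughly 10 ms fast closures. If they fill a tenth of the analyzed time, a true open probability of 0.6 becomes 0.54 and the opening rate falls by about a fifth. The closing rate barely moves, so it offers no reassurance.

She should fit the early, straight part of the semilogarithmic cumulative zero-current dwell distribution to find τ₀. Every zero-current event exceeding 5τ₀, around 50 ms, must then go, including its whole duration and both bordering transitions.

Using the surviving level times T and transition counts N, she can recompute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), the opening rate (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate (N₂₁ + N₁₀)/(2T₂ + T₁). If N₁₂/T₁ still clearly exceeds that opening rate, she needs a model with inactivated states. C212S would give her a cleaner baseline next time.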